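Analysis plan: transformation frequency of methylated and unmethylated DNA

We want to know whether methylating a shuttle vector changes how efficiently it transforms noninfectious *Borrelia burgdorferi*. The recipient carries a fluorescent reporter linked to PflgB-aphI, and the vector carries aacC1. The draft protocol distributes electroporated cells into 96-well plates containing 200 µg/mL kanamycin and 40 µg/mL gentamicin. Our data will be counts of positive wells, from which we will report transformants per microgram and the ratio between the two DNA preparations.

Positive wells measure transformation only if the recipient cannot grow in them. PflgB-aphI can raise the gentamicin minimum inhibitory concentration (MIC) about fourfold, to around 80 µg/mL. At the drafted dose, untransformed cells could inflate both frequencies and conceal a difference. We will therefore fix the dose before electroporating.

1. We will test the actual reporter recipient, a strain lacking both markers, and an aacC1 strain in duplicate, using drug-free wells and twofold gentamicin steps from 10 to 640 µg/mL.
2. Each well will receive 100 µL of double-strength drug and 100 µL of culture at 20,000 cells/mL.
3. After at least four days at 34°C in 5% CO2, we will examine five or more dark-field views per well. Any motile spirochete will count as growth.
4. Several days later, we will record the MIC as the lowest concentration with red medium and no motile cells.
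5. Selection will use 200 µg/mL kanamycin and at least 80 µg/mL gentamicin, at or above the recipient's MIC and well below the aacC1 strain's. If the recipient's MIC is 80 µg/mL, we will aim for 160 µg/mL.
6. A no-DNA plate at matching density will run throughout selection. This check matters because the twofold margin is unvalidated, and selections involve more cells and more time than MIC assays. Growth on that plate will halt the calculation until it is explained.
7. We will confirm the vector in positive wells by PCR. Any candidates already obtained at 40 µg/mL will first be passaged at the higher dose beside the recipient, and will be excluded from frequency estimates.

For valid plates, the estimated number of transformants is −N × ln(f), where N is the number of wells and f is the fraction without transformants. We will divide this by the fraction of culture plated and the micrograms of DNA, then calculate the ratio between preparations.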